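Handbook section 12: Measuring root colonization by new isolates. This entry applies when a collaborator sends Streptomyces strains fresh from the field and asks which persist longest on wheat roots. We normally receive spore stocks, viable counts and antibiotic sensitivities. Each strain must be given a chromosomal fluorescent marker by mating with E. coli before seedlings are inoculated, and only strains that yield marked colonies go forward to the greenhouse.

1. Mate each strain on both casein starch and soy flour mannitol agar, with 10 mM MgCl₂, from the outset. Soy flour alone can yield nothing, silently excluding good colonizers. Evidence is limited, so compare counts per strain.
2. Run S17-1 beside ET12567/pUZ8002, because a methylating donor sometimes delivers upwards of ten times more clones.
3. Retain selection plates for ten days minimum, since exconjugants can emerge late.
4. Restreak glossy, sporeless colonies on selective agar lacking added magnesium and calcium, as these salts alter appearance. Confirm integration by PCR before planting.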